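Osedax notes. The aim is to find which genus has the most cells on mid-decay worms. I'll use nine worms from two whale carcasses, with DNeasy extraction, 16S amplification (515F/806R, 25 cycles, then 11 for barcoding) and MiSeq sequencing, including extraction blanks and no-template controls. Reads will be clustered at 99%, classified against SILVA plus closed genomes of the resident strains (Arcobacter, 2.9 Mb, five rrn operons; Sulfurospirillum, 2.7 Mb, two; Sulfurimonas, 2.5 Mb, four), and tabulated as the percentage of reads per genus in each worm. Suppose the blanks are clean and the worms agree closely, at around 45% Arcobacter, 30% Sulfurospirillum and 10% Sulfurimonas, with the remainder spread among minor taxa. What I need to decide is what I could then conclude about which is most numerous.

Let's follow a cell through to a read. The DNeasy detergent and proteinase K open cells, and all three genera are thin-walled Gram-negative relatives, so they should lyse similarly provided the tissue digests fully. Their genomes are similar in size, and the silica column, ethanol washes, elution buffer and tube walls have little reason to favour one. Carried-over inhibitors would mostly lower overall yield, and the clean blanks argue against the reagents contributing much DNA.

Next, the primers and polymerase copy every 16S gene they find, so a cell contributes in proportion to its rrn operons. Dividing those out, we get 45/5 = 9 for Arcobacter, 30/2 = 15 for Sulfurospirillum and 10/4 = 2.5 for Sulfurimonas. Among these three, that is about 34%, 57% and 9% of genomes, so the top two change places. Close agreement between worms doesn't protect us, because every worm carries the same bias.

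Could amplification bias change the order again? Sulfurospirillum would have to be over-recovered about 1.7-fold per gene copy relative to Arcobacter. A primer mismatch could do that, and we can check both primer sites in the closed genomes. With matching sites and nearly equal amplicon lengths, that much bias is less likely, and barcoding, cleanup and sequencing should treat the products much alike. A similarly large difference in chromosomes per cell is possible, but nothing here points to one.

We can conclude that Arcobacter supplies the most 16S copies, but Sulfurospirillum probably has the most cells, by roughly 1.7 to 1. The minor taxa total only 15%, so they could at best tie if they were all one single-operon genus. We should report copy-corrected abundances for each worm alongside the read percentages, and use genus-specific FISH counts if we need a direct claim about cell numbers.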